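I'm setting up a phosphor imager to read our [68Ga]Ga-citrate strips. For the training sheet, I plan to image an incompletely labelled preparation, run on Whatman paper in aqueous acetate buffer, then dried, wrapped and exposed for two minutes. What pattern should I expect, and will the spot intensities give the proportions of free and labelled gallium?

That calculation assumes each substance has a spot to itself. Whenever a reactant can adopt a form with the product's mobility, some of it gets scored as converted. People selecting self-cleaving DNA meet this when salt folds uncut strands so compactly that they run alongside the cut ones.

You will probably see a slow spot near Rf 0.2 and a fast one near 0.95. But on paper in this buffer, free gallium can contribute to both, while the citrate occupies the fast one. I'd suspect the same overlap on your imager as on a scanner, since it arises in the strip. Your trainees would then learn to overestimate labelling.

The splitting isn't reported consistently, so expose a strip of plain generator eluate beside your sample. Any fast spot there is something other than product. For the training sheet, use iTLC-SG in roughly 0.1 M each of sodium acetate and acetic acid, confirming a lone eluate spot near 0.1 and product near 0.9. Divide the regions around 0.5. On the same screen, include an iTLC-SG strip of the preparation developed in acid-citrate-dextrose, where an origin spot indicates colloid.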